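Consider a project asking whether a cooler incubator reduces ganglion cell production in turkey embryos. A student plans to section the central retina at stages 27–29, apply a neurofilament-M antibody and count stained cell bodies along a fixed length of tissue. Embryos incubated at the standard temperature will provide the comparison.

Early neurofilament-M counts should be presented as mixed neuronal precursors and young neurons. In central chick retina at comparable stages, the protein appears in precursors of all neuronal classes, and neither shape nor position separates them. Turkey should be treated likewise, although the overlap is not established there.

The first alternative to try is counting cells that express Islet1 without the horizontal cell marker Prox1. Early cholinergic amacrine cells share that profile, so remove choline acetyltransferase-positive cells as well. Because cooling slows development, compare the remaining counts at equal stages and retinal positions.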